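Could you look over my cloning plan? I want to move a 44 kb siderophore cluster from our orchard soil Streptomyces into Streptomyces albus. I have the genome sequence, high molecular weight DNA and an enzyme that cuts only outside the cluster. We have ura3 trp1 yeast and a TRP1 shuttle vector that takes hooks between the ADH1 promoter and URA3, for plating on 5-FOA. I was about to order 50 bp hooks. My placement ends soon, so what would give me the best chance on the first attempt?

Colonies in a capture experiment arise mainly in two ways: the vector recombines with the target, or it simply rejoins its own ends. You need to favor the first and kill the second. Hooks of 50 bp can yield nothing from GC-rich genomic DNA, while long arms without counter-selection give mostly empty vector. Your hook site tolerates only about 130 bp, but that limit does not apply outside the cassette. Build this:

backbone – left arm – ADH1 promoter – cut site – URA3 – right arm – backbone

Rejoining restores URA3 expression, which is lethal on 5-FOA. Capture removes the whole cassette, so the cell lives. The arms recombine even though they sit back from the cut ends.

1. Set boundaries that include the full upstream regions of the outermost genes. Clipping an activator's promoter could silence the cluster.
2. Amplify about 1 kb at each boundary. Both arms must lie within your genomic restriction fragment and keep their genomic order and orientation.
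3. Prepare the cassette with just a short linker between promoter and URA3, removing any stuffer by overlap PCR. Give the linker a site, such as PmeI, that is absent from the arms and backbone.
4. Remove the old cassette from the backbone, then join the backbone, arms and new cassette by overlap assembly.
5. Linearize at the linker. Transform spheroplasts with 0.1–0.2 µg vector and 2–4 µg digested genomic DNA, and plate without tryptophan on 1 mg/ml 5-FOA.
6. Test both ends and the middle of the cluster by PCR, however few colonies appear. Confirm recovered plasmids by restriction digestion. If most are empty, check that the uncut construct makes yeast sensitive to 5-FOA.

The evidence is too thin to promise a success rate, and short hooks do work for some clusters. With your deadline, though, the few extra PCRs are worthwhile.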